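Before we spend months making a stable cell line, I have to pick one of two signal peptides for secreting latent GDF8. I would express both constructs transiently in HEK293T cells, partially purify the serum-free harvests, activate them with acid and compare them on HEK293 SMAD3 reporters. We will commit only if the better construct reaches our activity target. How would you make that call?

Most people would compare the brighter sample with the target. That can pass an inadequate construct, since acid makes this HEK293T material stimulate your reporters even when no GDF8 is expressed.

Include a third, empty-vector harvest, and purify, acidify and dilute it identically. Read all three with and without 100 nM of the GDF8 antagonist GASP1, which leaves the background intact.

Commit if the winner clears your target by comfortably more than that background. For a closer call, repeat using the protease TLL2 for activation, which avoids the extra signal, and decide from that plate.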